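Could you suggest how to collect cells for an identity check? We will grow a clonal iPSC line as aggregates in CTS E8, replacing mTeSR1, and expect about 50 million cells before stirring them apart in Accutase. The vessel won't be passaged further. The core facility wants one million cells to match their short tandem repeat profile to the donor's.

The easiest source is the final suspension, which contains only the cells that come through dissociation. Sampling survivors can mislead when the answer depends on how many there were, or on a trait that differs between them and the casualties. With a changed medium, a stirred harvest can lose 30–70% of its cells, probably to shear, while viability looks respectable. A yield study would therefore need a gently dissociated pre-harvest count.

Your line is clonal, though, so lost and surviving cells have the same donor's genotype. Even a 70% loss would leave about 15 million, far more than you need. The loss may well happen, but it cannot change whose cells these are.

Harvest as planned, count out one million cells, wash them in PBS, and send the pellet according to the facility's usual instructions.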